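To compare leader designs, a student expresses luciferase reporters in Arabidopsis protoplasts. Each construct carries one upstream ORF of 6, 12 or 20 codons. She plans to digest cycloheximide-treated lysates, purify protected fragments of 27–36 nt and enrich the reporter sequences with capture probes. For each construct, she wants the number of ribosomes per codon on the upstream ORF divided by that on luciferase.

Consider how a ribosome becomes a read. With its A-site filled, it shields about 28–36 nt. With that site open, it shields about 21–25 nt, and cycloheximide does not eliminate this state.

Let U and M be the full monosome densities on the upstream ORF and luciferase, and let p and q be their respective shares of long fragments. Probes can capture only what survives size selection, so the student would observe:

R = pU/(qM), which rearranges to U/M = R × q/p.

Thus R is right only when p equals q. Short fragments can cluster near start codons and, on one laboratory's evidence, at stops and in leaders. A tiny upstream ORF therefore probably has the smaller long share. Hypothetical values of q = 0.9 and p = 0.75 would require multiplying R by 1.2.

She should purify about 20–38 nt, confirm that her probes recover both classes, check that short reads are periodic, and measure p and q for each construct. The pattern is inconsistent between laboratories, and her own correction could prove negligible.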